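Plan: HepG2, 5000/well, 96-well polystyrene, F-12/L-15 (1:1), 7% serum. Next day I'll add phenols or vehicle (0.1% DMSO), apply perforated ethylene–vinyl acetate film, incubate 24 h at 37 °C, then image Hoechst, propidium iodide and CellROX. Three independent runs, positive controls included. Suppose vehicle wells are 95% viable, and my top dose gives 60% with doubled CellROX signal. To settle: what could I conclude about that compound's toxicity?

Covering the plate raises the question of whether restricted gas exchange could stress the cells. To explain your result, though, the film would have to kill about a third of them in treated wells while sparing the vehicle wells beneath the same cover. It is perforated, 5000 cells use little oxygen, and L-15 reduces the medium's dependence on CO2. With vehicle viability at 95%, a meaningful contribution from the film is unlikely.

Some phenols evaporate or partition into plastic, and serum binds the more lipophilic ones. That could shift the apparent potency, but it lowers exposure in the dosed well, so it would not create this loss of viability.

The CellROX signal needs a little more care, because dying cells can generate oxidants, and rounding can concentrate fluorescence. With 40% of cells dead, that could contribute to a whole-well doubling. Your images already let you measure integrated signal in propidium iodide-negative cells. Compare Hoechst counts too, since detached cells would make 60% an overestimate of survival.

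You could conclude that the compound is cytotoxic to HepG2 at that nominal concentration over 24 hours in this medium, raising the membrane-damaged fraction from 5% to 40%, with an accompanying signal consistent with oxidative stress. Your lower doses will show where the effect begins. The result would not establish that oxidants cause the death, which would need something like an antioxidant rescue, or that the compound injures the liver at real exposures.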